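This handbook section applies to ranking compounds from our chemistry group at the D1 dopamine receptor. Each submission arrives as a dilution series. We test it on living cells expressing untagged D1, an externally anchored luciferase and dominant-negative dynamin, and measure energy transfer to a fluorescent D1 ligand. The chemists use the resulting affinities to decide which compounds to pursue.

1. **Incubate cells, tracer and compound for two hours on ice.** The dynamin construct restricts receptor removal only, so surface density, and therefore signal, could still climb at room temperature. Low-dose ICI118,551 raises the signal at β2 receptors, possibly this way, and ice corrects it. D1 assays work cold, although the artifact has not been established for D1.
2. **Give each new compound a room-temperature companion plate.** This reveals whether chilling matters.
3. **Read unwashed wells immediately after adding substrate.** Delay lets the cells warm.
4. **Subtract the tracer-free ratio and plot relative to tracer alone.** Retain reproducible points above 100%, because they warn that a sigmoid would mislead. A warm-only rise favors using the cold data. A rise at both temperatures needs an optical check in cells without transfected D1.
5. **Fit only monotonic curves.** Obtain Ki from IC50/(1 + [tracer]/Kd), matching the temperature of the Kd measurement because affinity can change with cooling.
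6. **Verify the IC50 after a longer incubation, and log the temperature.** Cold binding takes longer to equilibrate.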